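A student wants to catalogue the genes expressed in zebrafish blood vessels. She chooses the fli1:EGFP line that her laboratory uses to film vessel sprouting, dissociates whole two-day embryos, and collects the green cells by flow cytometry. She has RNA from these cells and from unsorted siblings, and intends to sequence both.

**Do clear vessel movies guarantee a vascular sample?**

No. Eyes recognise shapes, whereas sorters accept anything bright, including this line's pharyngeal arch cells. The fly tracheal label btl likewise marks midline, amnioserosa, lateral ectoderm and endoderm.

**What should she check first?**

She should image whole embryos at high gain, then measure sorted-to-unsorted qPCR ratios for markers of every fluorescent tissue and one unlabelled tissue.

**What if arch and vessel markers rise equally?**

She needs another validated label, or two overlapping only in vessels. Subtracting one unwanted tissue leaves any others behind.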